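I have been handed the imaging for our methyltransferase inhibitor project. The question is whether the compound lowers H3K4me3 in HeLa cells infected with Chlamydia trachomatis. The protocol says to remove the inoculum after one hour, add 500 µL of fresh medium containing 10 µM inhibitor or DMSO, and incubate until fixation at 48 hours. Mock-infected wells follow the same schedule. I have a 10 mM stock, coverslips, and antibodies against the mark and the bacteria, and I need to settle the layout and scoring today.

Late histone methylation in these cells depends on their metabolic state, so feeding history matters. A medium change around 24 hours partly suppresses the hypermethylation seen at 48 hours, possibly by resupplying demethylase cofactors. If I were dosing then, I would add stock to the existing medium and keep untouched wells to reveal any lost signal.

Here, though, the compound goes in when the inoculum comes off. Any infection run this way gets fresh medium at that moment, and the cultures then sit for 47 hours. There is no mid-infection feed to shrink the phenotype, and an untouched well would have the same feeding history as my vehicle well. I will follow the protocol as written.

1. I will seed equal numbers of cells for inhibitor and DMSO, infected and mock, in triplicate. That makes twelve wells.
2. I will make 4 mL of each medium, using 4 µL of stock or DMSO, so both contain 0.1% solvent.
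3. At one hour, I will replace the inoculum with 500 µL of the appropriate medium. At 48 hours, I will fix and stain everything together.
4. I will image with fixed settings and outline individual nuclei, removing inclusions from the mask because DAPI stains them too.
5. Since only some infected cells become hypermethylated, I will record both intensities and the percentage of nuclei brighter than twice the mock mean for that treatment.
6. I will confirm that infection raises the mark in DMSO wells, then compare inhibitor with DMSO.
7. I will quantify inclusion fluorescence alongside. The compound is present for nearly the whole infection, and if it slows the bacteria, methylation could fall for that reason alone.

I will keep the same density, volume, and timing when I repeat this with independent infections.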